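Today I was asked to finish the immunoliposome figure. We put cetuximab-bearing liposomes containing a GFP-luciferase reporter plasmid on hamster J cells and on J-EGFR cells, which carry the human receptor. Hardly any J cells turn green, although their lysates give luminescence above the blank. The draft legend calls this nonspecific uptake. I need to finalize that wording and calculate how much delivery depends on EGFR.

What would justify that legend? I'd have to know that cetuximab finds no target on J cells, and all I know is that they lack the human gene. It ignores mouse EGFR, but hamster EGFR could be different. Scarce green cells don't reassure me, because counting can hide a weak route that luminescence detects.

I'll run vehicle, liposomes, and liposomes plus competing cetuximab on both lines. The competitor goes in an hour early and stays, titrated around 80 µg/mL to a plateau. Using normalized, vehicle-subtracted light, unblocked minus blocked gives EGFR-dependent delivery. Dividing that by unblocked gives the dependent fraction. Blocked J-EGFR wells therefore supply their own line's background.

If J cells give only around a hundredth of the engineered signal, my main bar will barely move. The legend could still be wrong, since most of their signal might be blockable.

I'll include isotype competition, irrelevant-antibody liposomes, and cetuximab staining of J cells. Specific blocking plus staining would let me write "probably through hamster EGFR." That explanation lacks genetic confirmation, so certainty needs a knockout. For now, I'll write "independent of human EGFR."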